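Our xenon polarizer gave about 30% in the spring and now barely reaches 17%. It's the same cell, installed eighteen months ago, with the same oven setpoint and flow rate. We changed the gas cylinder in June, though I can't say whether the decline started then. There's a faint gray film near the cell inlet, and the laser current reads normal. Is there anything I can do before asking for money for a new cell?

Yes, there are several cheap checks. My best bet is rubidium oxidized by air or moisture from the cylinder change, given the film at the inlet. Fix that first, because it would ruin a new cell too.

- Start with the gas supply. Check the cylinder's certificate for purity and composition, since a richer xenon mix also lowers polarization. With the cell isolated, leak-test the regulator and fittings, purge the lines, and replace the purifier if it's old or has seen air. Try a trusted cylinder if available.
- Check the laser's output power and spectrum with appropriate eye protection. Normal current doesn't exclude fading or drift from the rubidium line near 794.8 nm, and retuning its temperature may restore absorption.
- Compare hot and cold cell transmission with your spring records. Weak absorption with a healthy laser suggests too little rubidium vapor, so try raising the oven in 5 °C steps within its rating.
- If absorption is normal, measure the cold cell's xenon T1. A large fall points to damaged walls. If that's normal too, check the polarimeter calibration and collection losses.

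Meanwhile, slowing the flow may recover some polarization. If clean gas and a good laser don't help, and absorption or T1 stays poor, ask about cleaning and refilling the cell. Eighteen months is a plausible service life, and these measurements will support your request.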